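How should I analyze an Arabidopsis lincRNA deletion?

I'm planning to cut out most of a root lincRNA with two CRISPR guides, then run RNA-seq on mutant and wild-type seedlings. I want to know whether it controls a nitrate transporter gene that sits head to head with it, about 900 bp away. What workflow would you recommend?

Best answer: That 900 bp gap is short enough for an extended transcript to cross. A Hotair deletion in mouse embryos produces such RNAs, and one reaches a head-to-head neighbor. In your plant this is a risk to check, and a standard gene count table would conceal it.

Harvest equivalent root regions at the same stage from lines of matched background. Make stranded, rRNA-depleted libraries, since polyA selection can lose extensions.

Most importantly, view uniquely mapped coverage on each strand through both adjacent genes. In wild type, find RNAs, however faint, that begin outside the cut sites and finish between them. See how far they travel in the mutant, and compare genotypes in retained windows between the cuts and each gene. Assemble mutant reads de novo, then verify any continuous transcript with long reads or strand-specific RT-PCR.

A sensitive search that finds nothing makes readthrough unlikely. If a mutant-only RNA reaches the transporter, consider it a possible cause, report any expression change as the allele's effect, and try putting a terminator back to see whether both vanish.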